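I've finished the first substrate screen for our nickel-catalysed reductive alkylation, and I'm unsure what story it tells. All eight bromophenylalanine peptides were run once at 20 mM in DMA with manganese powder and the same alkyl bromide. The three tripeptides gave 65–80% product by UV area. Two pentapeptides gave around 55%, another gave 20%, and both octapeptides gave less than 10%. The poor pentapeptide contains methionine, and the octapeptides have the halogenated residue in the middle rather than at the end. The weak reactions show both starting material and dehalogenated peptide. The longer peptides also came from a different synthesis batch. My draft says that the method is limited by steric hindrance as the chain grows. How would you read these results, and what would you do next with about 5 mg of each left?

I'd take the steric claim out for now. Length, residue position and synthesis batch all change together, and the dehalogenated peptide shows that the aryl bromide is being activated but then failing to couple.

My first suspect is residual TFA or water in the second batch, since either can protonate the arylnickel intermediate. Reprecipitate and dry those peptides thoroughly, and exchange the counterion if they are TFA salts. Next is poor solubility or aggregation, which is plausible for octapeptides at 20 mM and can let dehalogenation outrun coupling. Look for haze or gel before adding manganese, and try 5 mM or added dry LiCl. If they stay cloudy, 25–40% dry DMSO may dissolve them, but it may also inhibit nickel, so try it on a good tripeptide first. Third is nickel binding by the peptide, which best explains the methionine result and may respond to more nickel and ligand.

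You have roughly 5 µmol of each octapeptide, enough for about eight 0.5 mg reactions. Dispense from stocks into small vials under inert gas, with excess manganese and good stirring. First repeat a good tripeptide, one octapeptide and the methionine peptide to check that the results hold at this scale.

The most informative test is then to mix the good tripeptide with each poor peptide, keeping the equivalents per total bromide unchanged. If the tripeptide also fails, something in that sample is inhibiting the reaction. Recovery after cleanup points to contamination, while persistent inhibition suggests nickel binding, which you can check for methionine by adding a capped methionine to a good reaction. If the tripeptide still couples, suspect solubility, aggregation or site accessibility.

Then try the octapeptide cleaned up, diluted, and with stoichiometric nickel and ligand, in separate runs. When diluting, hold the catalyst and alkyl bromide concentrations constant. Include an internal standard, because UV area misses precipitated peptide.

If nothing helps, make matched terminal and internal isomers in one batch to test position directly. Meanwhile, write that "conversion was lower for the octapeptides and the methionine-containing pentapeptide, with competing dehalogenation", and identify the numbers as single-run UV area percentages.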